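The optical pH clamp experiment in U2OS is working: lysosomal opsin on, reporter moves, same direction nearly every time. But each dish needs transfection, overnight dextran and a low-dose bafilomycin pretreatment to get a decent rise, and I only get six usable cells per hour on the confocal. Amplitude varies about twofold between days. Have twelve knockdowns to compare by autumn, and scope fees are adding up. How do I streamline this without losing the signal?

I'd make one stable opsin line and move the assay into multiwell plates on a widefield microscope. That removes the transfections and gives you dozens of cells per recording. Keep the dextran and bafilomycin until the new format works.

1. Settle the opsin first. If yours is ChR2, that may be why you need bafilomycin, since it can acidify lysosomes while the V-ATPase is active. The lysosome-targeted chloride pump NpHR3.0, lit at 594 nm, raises pH without inhibitors in HEK293T cells. U2OS may differ, so try one transient transfection without the drug and switch if the rise is large enough.

2. Make a lentiviral pool, inducible if expression is poorly tolerated, and sort for moderate expression with good lysosomal targeting. Allow four to six weeks and freeze plenty of vials. Variable transfection is probably much of your twofold spread.

3. Use glass-bottom 96-well plates and a 20x or 40x objective, with LED stimulation matched to your opsin. Whole-cell ratios rarely need confocal resolution. Compare both microscopes once before committing.

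4. Reverse transfect siRNA at 10 to 20 nM about 72 hours before imaging, with two independent siRNAs per gene and knockdown confirmed. Load dextran across the plate on the last night, then chase for a fixed two to four hours.

5. Retitrate bafilomycin in the stable line, including zero, with and without 1 to 5 µM all-trans retinal if you don't already add it. You may be able to drop the drug, though probably not with ChR2. Otherwise, use single-use aliquots and stagger additions so that every well gets the same exposure.

6. Put all twelve knockdowns on each plate, with several non-targeting wells and an opsin-free control. Express responses relative to that plate's non-targeting wells, and run three or four independent days, treating day as the replicate.

7. Once you know the kinetics, record only baseline, plateau and one recovery point, and automate the segmentation. Measure light power each session and finish with a pH calibration, because a knockdown that shifts resting pH can change the apparent amplitude.

If widefield loses the signal, use the stable line on the confocal with larger fields and multiposition acquisition, or try a spinning disk. If time gets tight, screen all twelve using your present transfection in plates, then take only the best three or four back to the confocal.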